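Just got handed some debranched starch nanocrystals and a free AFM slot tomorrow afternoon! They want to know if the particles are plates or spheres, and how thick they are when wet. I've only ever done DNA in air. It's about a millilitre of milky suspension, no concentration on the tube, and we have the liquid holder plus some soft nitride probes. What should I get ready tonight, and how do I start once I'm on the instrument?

Plan to image on coated mica, first in air to find a good dilution, then in liquid for the wet thickness. Tonight, refrigerate the stock, gather mica, 0.01% poly-L-lysine and filtered water, and ask what the particles are suspended in. Drying and weighing 100 µL gives a rough concentration if you have a microbalance.

Tomorrow, make 10, 100 and 1,000-fold dilutions in water and bath sonicate for a minute or two, keeping them cool because heat can dissolve starch. Coat freshly cleaved mica with polylysine for five minutes, rinse, then apply 30 µL of sample for 15 minutes and rinse gently. Try bare mica too, as neutral starch may stick equally well, and include a polylysine-only blank.

Once you find well-separated particles in air, mount a matching sample that has never dried. Use a probe near 0.1 to 0.4 N/m, check for bubbles, allow 15 minutes to settle, and realign the laser. Retune for tapping, as the resonance drops severalfold in liquid. Start at 5 µm and 1 Hz with the gentlest setpoint that tracks. If nothing stays attached, rewet the dried sample for 30 minutes and report it as rehydrated.

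Measure heights on 30 to 50 isolated particles. Plates have flat tops and similar heights across different widths, whereas spheres are domed and grow taller with width. Trust heights most, because the tip inflates widths.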